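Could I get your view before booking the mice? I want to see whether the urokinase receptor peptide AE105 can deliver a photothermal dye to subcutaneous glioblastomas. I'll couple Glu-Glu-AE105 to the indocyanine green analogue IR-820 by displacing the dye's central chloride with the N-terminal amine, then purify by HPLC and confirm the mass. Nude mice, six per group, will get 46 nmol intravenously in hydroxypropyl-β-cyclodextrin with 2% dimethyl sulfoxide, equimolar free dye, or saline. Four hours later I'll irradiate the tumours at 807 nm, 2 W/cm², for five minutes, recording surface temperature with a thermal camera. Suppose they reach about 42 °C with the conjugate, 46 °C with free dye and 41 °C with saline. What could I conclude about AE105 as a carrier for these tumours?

At first sight, AE105 looks like a poor carrier. The conjugate adds only about 1 °C over saline while free dye adds 5 °C, which suggests that less dye reached the tumour.

But temperature reports delivery only if both compounds absorb similarly at 807 nm, and your coupling site makes me doubt that. The central chloride of IR-820 sits on the conjugated chain that gives the dye its colour. Replacing it with an amine puts a strong electron donor directly on the chromophore. In heptamethine cyanines, that typically shifts absorption to the blue by a hundred nanometres or more, so I'd expect a broad peak somewhere around 620–720 nm, with little absorbance left at your laser line. HPLC and mass spectrometry would confirm a pure, correct product without flagging this, unless you looked at the full spectrum.

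The conjugate could therefore accumulate very well and still give you 42 °C. Free IR-820 keeps its chloride and its absorption near 807 nm, and it also binds albumin, which helps it reach tumours. Equal moles would be far from equal heating capacity.

Before booking mice, I'd record both spectra in serum and irradiate equimolar solutions at 807 nm beside a blank. Assuming the shift is there, change the linkage. You could attach the peptide through a side-chain activated ester of indocyanine green, or use a thioether at the central position, which largely preserves the near-infrared absorption, though you'd need to check its stability in serum. Then confirm that the new conjugate heats and still binds the receptor, and include a non-binding peptide version in the animal study.

As designed, those temperatures would tell you nothing reliable about AE105 as a carrier. The likeliest explanation is that the coupling moved the dye's absorption away from your laser.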